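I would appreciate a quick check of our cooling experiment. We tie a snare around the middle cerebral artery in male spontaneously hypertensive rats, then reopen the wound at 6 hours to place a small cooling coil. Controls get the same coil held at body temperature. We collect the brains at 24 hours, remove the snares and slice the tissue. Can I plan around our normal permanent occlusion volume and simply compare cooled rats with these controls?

Yes. The permanent value can underestimate injury when blood flow is restored late: release at 6 hours may add roughly half, although earlier release adds nothing. That finding varies across labs and should be piloted if you ever introduce release.

Your snares come off only after death, so the artery stays closed through the second operation. Plan around your permanent volume, checking it against your first controls. Randomize the rats, match anesthesia and feeding, and compare edema-corrected infarct volumes between the cooled and warm-coil groups as you proposed.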